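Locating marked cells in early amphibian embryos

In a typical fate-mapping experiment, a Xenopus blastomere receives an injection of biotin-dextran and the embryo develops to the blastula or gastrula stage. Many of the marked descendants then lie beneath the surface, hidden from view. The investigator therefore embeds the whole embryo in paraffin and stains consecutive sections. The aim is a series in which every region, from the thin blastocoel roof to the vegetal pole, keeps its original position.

The decisive step is a 12–16 hour clearing in pure xylene. Histologists normally keep xylene brief because it can make tissue brittle, and an embryo's diameter would suggest about half an hour. Yolk-rich stages, however, are reported to section better after roughly 25–30 times that long. One possible explanation, as yet untested, is that solvents move slowly through packed yolk, so that brief clearing leaves alcohol which blocks the entry of wax.

**Processing.** Fix for one hour or more in MEMFA and transfer to 70% ethanol for 24 hours. Dehydrate in absolute ethanol and then absolute isopropanol, allowing an hour for each. Begin the xylene in the evening, ordinarily at room temperature, so that the 12–16 hours end the following morning. Infiltrate for one hour in paraffin at 65°C, embed, and prepare sections 8–10 μm thick.

**Detection.** The tracer withstands this schedule. Immerse slides for two minutes each in xylene, absolute ethanol and 70% ethanol, and rinse in Tris-buffered saline (pH 7.5). Leave them overnight at room temperature in a 1:5,000 dilution of streptavidin–alkaline phosphatase. After washing, equilibrate in phosphatase reaction buffer (pH 9.5). Develop the colour overnight in the dark at 4°C, using 10% BM purple.

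**Checking.** Always begin with expendable siblings, confirming that both the vegetal yolk and the blastocoel roof survive cutting. Crumbling yolk does not by itself show excess xylene. A soft or missing centre should first raise suspicion of unfinished dehydration, clearing or infiltration. Clearing times can be compared by dividing a single batch, holding all other steps constant, and recording the fraction of undamaged sections per embryo.

**Limits.** The practice derives from qualitative observation in one laboratory, and neither the size of the benefit nor the best duration is established. It has not been shown to help with older, yolk-poor tissue, different fixatives or longer exposure to hot wax. Other labels must be tested for compatibility.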